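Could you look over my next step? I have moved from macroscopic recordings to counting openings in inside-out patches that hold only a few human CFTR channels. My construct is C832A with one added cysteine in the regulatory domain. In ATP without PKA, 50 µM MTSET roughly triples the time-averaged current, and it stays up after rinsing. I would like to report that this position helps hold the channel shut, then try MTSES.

Record plain C832A identically first. Cytoplasmic MTSET can raise that parent's current two- to threefold with or without PKA, so lasting tripling does not even demonstrate labeling of your cysteine. For each patch, divide leak-subtracted mean current after washout by that in ATP alone. Claim a response only if the mutant's ratio significantly exceeds the parent's. Responsive sites can rise roughly ten- to twentyfold before PKA. Skip MTSES, since 50 µM inhibits this background strongly and irreversibly. Results differ between labs, so check both effects on separate parent patches.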